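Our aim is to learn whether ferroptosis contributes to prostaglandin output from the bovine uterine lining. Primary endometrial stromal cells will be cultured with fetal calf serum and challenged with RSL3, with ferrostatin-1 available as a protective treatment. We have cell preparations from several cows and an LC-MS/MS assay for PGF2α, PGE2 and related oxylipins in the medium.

Each preparation will be split among vehicle (V), RSL3 (I), ferrostatin-1 (F) and both compounds (IF). Wells without cells (M) will share the serum lot and incubation period. Cell counts and death will be recorded at collection.

Rescue will be assessed against F. Ferrostatin-1 can reduce resting prostaglandin release, so IF could equal V even if the response to RSL3 were untouched. Because this effect is documented in mouse fibroblasts and may differ in cattle, we will estimate F/V and confirm that F is quantifiable.

The primary contrast is (log I − log V) − (log IF − log F), the interaction in a two-way ANOVA blocked by cow. A clearly positive contrast with IF/F near one will indicate inhibition beyond basal suppression. Comparable ratios will be reported as leaving ferroptosis dependence open. Concentrations and confidence intervals will accompany each estimate.

An analyte will count as released only when I exceeds both V and M. Exceeding V alone may mean that dying cells have stopped consuming it.

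Positive findings will be checked with another inducer and with FSP1-overexpressing cells, compared against their own uninduced baseline.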